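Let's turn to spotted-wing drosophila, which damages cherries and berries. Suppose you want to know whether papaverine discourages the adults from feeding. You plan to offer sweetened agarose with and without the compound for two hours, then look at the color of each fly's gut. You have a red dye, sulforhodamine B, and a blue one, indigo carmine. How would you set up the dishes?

Most of you would reverse the colors in half of them. Usually that is good practice, but papaverine makes indigo carmine harder to see as time passes. Think about a fly that eats blue papaverine food. If the blue vanishes, you call it unfed. If it also ate red sugar, you say it refused papaverine. Both mistakes flatter your deterrent, and averaging over the reversal removes only half the error.

So the papaverine gets sulforhodamine B, at 0.5 mg/mL, in every test dish. Plain sugar gets indigo carmine, at 0.25 mg/mL. Alternate the sides, and offer red against blue sugar separately to learn whether this species favors a dye.

Then subtract blue flies from red flies and divide by all colored flies, including purple ones. A negative answer means avoidance. Report the colored fraction too, and require at least half per dish.

We have only a qualitative observation of this fading. Check it by holding dyed food with and without papaverine for your full storage and feeding time, and dissect flies fed each food alone.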